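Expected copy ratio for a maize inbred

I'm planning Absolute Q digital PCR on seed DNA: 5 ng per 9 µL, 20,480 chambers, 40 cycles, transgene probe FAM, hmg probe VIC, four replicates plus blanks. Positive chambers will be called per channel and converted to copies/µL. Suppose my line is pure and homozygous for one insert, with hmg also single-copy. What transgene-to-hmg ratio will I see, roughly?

In a pure homozygous line, every haploid genome carries one transgene and one hmg copy. This applies to triploid endosperm as well as diploid embryo, so the mixture of seed tissues does not shift the ratio.

At roughly 2.5 pg per haploid maize genome, 5 ng supplies about 2,000 copies of each target, or 220 copies/µL. That is around 0.1 copy per chamber, far from saturation, with counting error on the ratio of roughly 3% per reaction.

Could a brightness difference between FAM and VIC skew the count? It would have to leave one dye's positive chambers so dim that they were called negative. After 40 cycles, a working assay with either dye normally puts positives well above background, and each channel gets its own threshold. A dimmer positive still counts as one chamber, so brightness changes where the cluster sits on the plot without changing the copy number.

You should see **a transgene-to-hmg ratio of about 1.0**, with the four replicates scattering by a few percent.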